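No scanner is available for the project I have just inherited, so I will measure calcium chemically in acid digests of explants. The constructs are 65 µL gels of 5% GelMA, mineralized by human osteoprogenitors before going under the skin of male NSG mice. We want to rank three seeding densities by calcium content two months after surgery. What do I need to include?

Changing the assay does not protect me, because the mineral itself goes away. Under mouse skin these gels lose it within weeks and form no bone unless BMP-2 is supplied. I would be ranking three depleted groups, however well they had mineralized in culture. With BMP-2, mineral accumulates for about two months, so my comparison becomes one of seeding density during induced bone formation. I will give every gel the same starting dose at implantation, 22.5 µg BMP-2 in 40 µL fibrin glue, and digest the explants at two months.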